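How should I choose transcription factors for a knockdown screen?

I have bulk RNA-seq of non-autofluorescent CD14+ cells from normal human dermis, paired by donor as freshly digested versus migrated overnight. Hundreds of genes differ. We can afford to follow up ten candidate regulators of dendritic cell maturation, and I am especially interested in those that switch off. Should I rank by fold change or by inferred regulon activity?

Repair the comparison before using either ranking, because both could favor regulators of macrophage identity. Your fresh samples combine CD1c− monocyte-derived macrophages with CD1c+ dendritic cells, and essentially only the latter migrate. A factor that seems to switch off may belong to cells left in the skin.

Upward changes are affected too. If macrophages provide a fraction f of the fresh RNA, a steady dendritic-specific gene appears to increase about 1/(1−f)-fold. Pairing by donor cannot remove this.

Sort new material for CD14+CD1c+ cells in both conditions, retaining CD1c-dim cells, and sequence the digest's CD14+CD1c− cells alongside them. Recompute the paired contrast using only the double positives, then rank your factors from that. Be wary of old hits that are high in the macrophage reference and disappear from the matched contrast. The remaining candidates may still reflect other effects of culture.

Reports on this migration pattern conflict, so test it before ordering reagents. Stain the emigrants and a digest of the remaining dermis, expecting CD14+CD1c− cells mainly in the latter.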